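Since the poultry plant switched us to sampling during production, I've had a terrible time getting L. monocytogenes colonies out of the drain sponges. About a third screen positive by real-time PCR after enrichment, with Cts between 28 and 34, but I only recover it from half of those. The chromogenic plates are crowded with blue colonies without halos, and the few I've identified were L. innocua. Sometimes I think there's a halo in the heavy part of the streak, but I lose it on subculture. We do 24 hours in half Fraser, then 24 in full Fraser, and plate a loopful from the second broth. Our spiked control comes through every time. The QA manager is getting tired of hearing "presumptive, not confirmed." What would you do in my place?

I'd start plating the half Fraser at 24 hours too. L. innocua is most likely outgrowing your L. monocytogenes, especially in the second broth, which a control without competitors won't reveal.

Spread 100 µL of tenfold dilutions from both broths, down to 1:100,000 for full Fraser, and read at 24 and 48 hours. Add RAPID'L.mono, where L. monocytogenes stands out blue against white L. innocua. Suspend and dilute any crowded halo patches, since direct picks mostly carry innocua.

If that fails, PCR sweeps of plate sectors and replate the positive ones. Consistently negative sweeps suggest very low numbers or dead-cell DNA. Compare Cts before and after enrichment on the next set, as a clear drop indicates growth.

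Meanwhile, ask QA to treat presumptive drains as positive for cleaning and resampling.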